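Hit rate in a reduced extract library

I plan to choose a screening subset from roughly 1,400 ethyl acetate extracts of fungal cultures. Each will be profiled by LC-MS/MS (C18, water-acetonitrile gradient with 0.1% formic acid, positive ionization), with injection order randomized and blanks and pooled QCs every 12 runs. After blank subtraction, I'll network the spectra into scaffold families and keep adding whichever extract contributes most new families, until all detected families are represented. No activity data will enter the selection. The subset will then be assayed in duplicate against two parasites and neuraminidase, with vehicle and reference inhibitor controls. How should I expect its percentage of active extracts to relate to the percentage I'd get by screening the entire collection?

Let's draw two columns, one for what the selection sees and one for what the assays see. The selection sees molecules that ionize and fragment, and it favours extracts with many families not yet represented. The assays respond to anything sufficiently potent and concentrated. The link is that an extract with more distinct chemistry has more chances to contain something active. Sparse extracts, including those from cultures that produced little, mostly drop out while remaining in the full library's denominator.

Could we be selecting on the wrong signal? Positive mode misses some compounds, and adducts or fragments can inflate family counts. To erase the advantage, those errors would have to leave measured richness nearly unrelated to bioactive content. That seems unlikely for ethyl acetate fungal extracts, whose metabolites are largely well suited to this method, especially after blank subtraction. Removing redundancy could also work against us if most hits came from one common compound in otherwise sparse extracts, but rich extracts usually carry common metabolites too.

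Now suppose there were no selective inhibitors at all. We could still get hits from general cytotoxins, aggregators or pigments that quench an optical readout, and rich extracts may carry more of these. Vehicle and reference wells won't identify them. That affects what the hits are worth, so we'd follow up with mammalian cell and signal interference checks, but it gives us no reason to expect a lower primary hit rate.

We should therefore expect a higher percentage of actives in the subset than in the whole collection, probably in all three assays. As a rough guess, the gain would be around one and a half to threefold, and smaller at complete family coverage than among the earliest, richest picks. We would still find fewer active extracts in total, and the subset's percentage would overestimate that of the collection.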